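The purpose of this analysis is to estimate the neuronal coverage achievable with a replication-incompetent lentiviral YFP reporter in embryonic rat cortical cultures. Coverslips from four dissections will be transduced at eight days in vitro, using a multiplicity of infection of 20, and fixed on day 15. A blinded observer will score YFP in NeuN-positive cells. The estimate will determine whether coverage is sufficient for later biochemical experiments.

These neurons will have had eight days to deposit hyaluronan, which appears to restrict vector entry, so untreated wells alone would underestimate achievable coverage. The primary condition will combine vector with freshly prepared hyaluronidase at a final 30 U/mL, both remaining for a minimum of two days. Sister coverslips will receive 10 U/mL or none. We will report each dissection's difference in labelled fraction from its enzyme-free control. We expect higher coverage with unchanged survival, but evidence is modest, so dead cells will be counted three and seven days after dosing.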